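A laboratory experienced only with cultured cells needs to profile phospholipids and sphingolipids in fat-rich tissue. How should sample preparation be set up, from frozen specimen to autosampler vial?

I would use an MTBE extraction followed by silica cleanup. The big change from cells is triglyceride, which can exceed your analytes a hundredfold, suppressing signals and fouling the column.

- Keep specimens at -80 °C, pulverize under liquid nitrogen and weigh 10 to 20 mg without thawing. Pulverizing evens out patchy fat.
- Bead-homogenize in 450 µL cold methanol containing 0.01% BHT and labeled standards for each class, including C16 and C24 ceramides.
- Transfer to glass, rinsing with 1.5 mL MTBE. Shake for 30 minutes, add 375 µL water and spin at 1,000 g for 10 minutes. Collect the upper layer, re-extract once, pool and dry under nitrogen. Save the pellet for a protein assay.
- Condition a 500 mg silica cartridge with hexane and load up to about 10 mg lipid in a little chloroform diluted tenfold with hexane. Wash off triglycerides with 8 mL of 9:1 hexane/diethyl ether.
- Elute with 4 mL each of 2:1 chloroform/methanol, methanol, and 3:5:2 chloroform/methanol/water. Rinse the sample tube with the first eluent to recover undissolved polar lipids.
- Dry the pooled eluates, redissolve in 200 µL of 1:1 isopropanol/methanol, spin and transfer to glass inserts with PTFE-lined caps. Start with 2 µL injections.

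Pilot this on your fattiest tissue, spiking standards before and after preparation to measure recovery. Keep the washes until you know the ceramides stayed behind. For the study, randomize samples and include extraction blanks and a pooled QC every ten injections. Record both wet weight and protein, because fat accumulation alone lowers membrane lipids per milligram of tissue.

For moderately fatty tissue, diluted crude extract may suffice with a long isopropanol-rich column wash. Partitioning dried extract from about 3 mg of tissue between 2 mL hexane and 1 mL methanol containing 2% water is quicker than silica and keeps PC, PE and sphingomyelin in the lower layer. Measure the water accurately, since more drives ceramides into the hexane and less lets fat through. Some ceramide is lost even at 2%, so check recovery and triglyceride carryover in your tissue, and back-extract if needed. If you need sphingosine-1-phosphate or gangliosides, make a separate single-phase methanol extract, since both are largely lost to the aqueous layer.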